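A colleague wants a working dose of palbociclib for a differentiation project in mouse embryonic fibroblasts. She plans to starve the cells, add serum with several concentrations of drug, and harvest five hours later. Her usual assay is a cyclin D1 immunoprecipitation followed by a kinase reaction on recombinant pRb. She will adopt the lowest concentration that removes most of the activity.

The selection rule needs changing, because this precipitate can stay active when the drug is working. In human HCT116 K7AS cells restimulated for 5 hours with 250 nM palbociclib, CDK4 T172 phosphorylation and kinase activity persist in cyclin D1 pull-downs but fall in p21 pull-downs. The pattern repeats reliably, though its size has not been measured. If her fibroblasts share it, she will choose too much drug.

She should proceed as follows.

1. Include starved cells, serum with vehicle, and a dose series spanning 250 nM.
2. Blot each lysate for total pRb and phosphorylation at the mouse equivalent of human T826, using an antibody that recognizes the mouse site. Serum should raise the signal and palbociclib should lower it.
3. Precipitate cyclin D1 and p21 in parallel, and measure activating CDK4 phosphorylation and kinase activity in each. A decrease with p21 does not by itself identify CDK4/6 inhibition, since other treatments cause it too.
4. Try 20 µM roscovitine throughout stimulation as a positive control, looking for loss of phosphorylation from cyclin-bound CDK4. This works in HCT116 cells but fails when they lack p21, so failure in her cells need not condemn the assay.

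Is this sure to work? No. The behavior of the two pools in mouse fibroblasts is not established, and even in the human cells the fall in phospho-T826 rests on anecdote. Her starved and vehicle lanes will show whether the lysate readout is usable.

If phospho-pRb stays high, she should revisit dose and timing first. If it falls along with activity in both precipitates, the discrepancy does not apply to her conditions. If it falls while the cyclin D1 precipitate stays active, she should leave the dose where phospho-pRb puts it and report the two precipitates separately.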